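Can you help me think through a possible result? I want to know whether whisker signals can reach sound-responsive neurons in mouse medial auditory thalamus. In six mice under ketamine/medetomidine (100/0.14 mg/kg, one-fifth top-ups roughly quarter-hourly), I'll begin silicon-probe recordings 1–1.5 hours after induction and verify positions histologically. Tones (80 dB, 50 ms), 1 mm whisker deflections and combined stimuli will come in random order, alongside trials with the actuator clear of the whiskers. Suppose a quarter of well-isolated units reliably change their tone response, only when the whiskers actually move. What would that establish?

It would establish that whisker signals can reach sound-responsive neurons in the medial auditory thalamus and modify their responses to tones, provided the affected units lie within your verified boundaries and appear across mice.

The actuator-clear trials show that the effect requires whisker movement, which rules out the device's own sound or electrical noise as the explanation. A quarter of units is also well above the roughly 5% expected by chance at a conventional threshold.

Ketamine and medetomidine do alter thalamic transmission, so could they have produced the result? To mislead you about whether whisker signals arrive, they would have to create a route that otherwise does not exist, or differ systematically between trial types. Anaesthetics change the strength of existing connections, but they do not wire in a new sensory pathway during a recording. Random ordering also spreads fluctuations in depth, including those from top-ups, across tone-alone and combined trials. The proportion of affected cells and the balance of facilitation and suppression describe your anaesthetised preparation, but the conclusion that the signals can get there stands.

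Report each unit's combined response against its response to the tone with the actuator running clear, along with the fraction affected in each mouse. The whisker-alone trials will then distinguish neurons that touch drives to fire from those in which it only modulates the response to sound.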